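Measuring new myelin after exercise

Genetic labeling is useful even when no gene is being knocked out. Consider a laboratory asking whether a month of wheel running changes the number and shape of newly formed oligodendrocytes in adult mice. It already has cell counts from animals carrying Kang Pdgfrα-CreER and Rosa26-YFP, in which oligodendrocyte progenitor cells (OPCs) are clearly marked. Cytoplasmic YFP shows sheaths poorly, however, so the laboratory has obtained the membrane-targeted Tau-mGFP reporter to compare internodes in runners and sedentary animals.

The specificity of a lineage label belongs to the driver and reporter together. Clean YFP sections therefore cannot vouch for the new cross. With Tau-mGFP, the Kang driver can produce fluorescence across gray and white matter that conceals individual cells, both one week and one month after induction. Even a single tamoxifen dose can do this. The supporting evidence is narrow, and neither the labeled cell types nor their dependence on tamoxifen is known. Neurons express tau strongly, but their involvement remains untested.

1. Obtain the Rivers Pdgfrα-CreERT2 driver for the Tau-mGFP cross. It recombines roughly half of OPCs at other loci. Confirm the stock's origin, since the two names are easily confused.

2. Examine a few animals 7 and 30 days after induction, together with vehicle-treated and Cre-negative controls. Immunostain for GFP and PDGFRα, and expand the colony only if lineage cells can be distinguished one by one.

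3. Sort green cells into OPCs (PDGFRα-positive), premyelinating cells (PDGFRα-negative, without internodes) and myelinating cells (with internodes). Treating them all as oligodendrocytes would overstate production. After a month, expect about one in five to be myelinating in motor cortex and three in five in corpus callosum.

4. Establish that runners and sedentary mice have similar fractions of their OPCs labeled. Then compare fates and internodes.

5. Confirm changes in cell production using Kang mice without Tau-mGFP. Supply EdU at 0.2 mg/mL in drinking water for about 24 days, beginning on day 7. Check that almost every OPC incorporates it, and compare densities of cells positive for both EdU and CC1. Use these animals for OPC density and survival too.

If a conditional knockout is added later, measure deletion independently of GFP. Using a functional readout, the Rivers deleted fraction is approximately (mean reduction with Rivers ÷ mean reduction with Kang) × the Kang deleted fraction. Incomplete deletion can mask an effect, which makes the fifth step especially important.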